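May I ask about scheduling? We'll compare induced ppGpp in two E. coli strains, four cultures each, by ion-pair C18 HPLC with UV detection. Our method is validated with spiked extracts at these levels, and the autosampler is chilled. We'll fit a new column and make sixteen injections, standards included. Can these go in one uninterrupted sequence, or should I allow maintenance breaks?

Degradation in the queue is a natural thought, but chilling covers such a short wait.

Putting successive extracts through one column also raises the possibility of deposits building until a susceptible compound misbehaves. For ppGpp, splitting can begin after 30–50 injections, probably from retained divalent metals. Longer campaigns therefore need 50 mM EDTA at pH 8.0, roughly every 20–25 injections.

That problem requires a history of loading, and your column has none. Sixteen injections end before even the first preventive wash would fall due. Your validation also removes the need for a separate anion-exchange run. Equilibrate normally, alternate the strains, and run the whole sequence without a break.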